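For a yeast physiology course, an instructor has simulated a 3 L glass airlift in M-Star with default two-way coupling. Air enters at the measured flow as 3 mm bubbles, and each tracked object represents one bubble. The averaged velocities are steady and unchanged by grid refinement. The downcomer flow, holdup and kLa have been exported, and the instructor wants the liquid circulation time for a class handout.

Begin with how the simulated liquid acquires momentum. If one bubble exerts a force f, then N identical bubbles should exert Nf. When the solver represents them as one parcel, it applies

F = N^n × f,

where n is the third-law coupling exponent. The share reaching the liquid is therefore

F/(Nf) = N^(n−1).

M-Star has used n = 0.5 by default. With parcels of 50, the share is about one seventh, which roughly halves bubble-driven circulation while hardly moving kLa. Such a model needs n = 1 to reproduce individual tracking.

Here, however, each object is one bubble. Substituting N = 1 gives 1^(n−1) = 1 for any exponent. The liquid already receives the whole force, so the instructor can use the existing run.

One circuit passes, on average, the entire liquid volume V through the downcomer. If Q is the time-averaged liquid flow through that section, then Qt = V, and

t = V/Q.

The instructor should divide the working volume by the exported flow and report that as the predicted circulation time.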